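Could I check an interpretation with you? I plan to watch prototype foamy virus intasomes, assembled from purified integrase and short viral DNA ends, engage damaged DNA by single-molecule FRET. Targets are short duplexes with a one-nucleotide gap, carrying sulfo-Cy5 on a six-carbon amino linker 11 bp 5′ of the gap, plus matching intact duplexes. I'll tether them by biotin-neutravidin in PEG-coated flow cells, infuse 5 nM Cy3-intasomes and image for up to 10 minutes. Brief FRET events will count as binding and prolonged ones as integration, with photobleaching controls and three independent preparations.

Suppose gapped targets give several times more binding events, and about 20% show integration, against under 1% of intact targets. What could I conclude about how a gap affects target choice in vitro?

The first thing I'd weigh is that FRET only reports intasomes near the acceptor. A gap could concentrate events 11 bp from Cy5, while events on intact DNA are scattered, some out of range. However, Cy3–Cy5 transfer is detectable to roughly 7–8 nm, or about 20 bp either way before allowing for the donor's offset from the DNA. That should cover much of a short duplex. Missing half or even two-thirds of the intact events could inflate the binding ratio appreciably, but erasing a greater than twentyfold integration difference would require missing about 95%, which is unlikely.

Could the dye itself attract or obstruct intasomes? Sulfo-Cy5 is hydrophilic, sits on a flexible linker and is present on both targets. The intact duplex shows that it creates no strong hotspot alone, so it is a poor explanation for the contrast.

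The remaining question is whether prolonged FRET means strand transfer, since a gap might simply hold an unreacted intasome longer. Target capture is normally transient, whereas strand transfer complexes are very stable, so a distinct population lasting minutes, with bleaching accounted for, is reasonably assigned to integration. A denaturing gel of the labelled products would confirm joining and map its position.

You could conclude that a one-nucleotide gap makes this DNA a strongly preferred target for PFV intasomes in vitro, raising integration, as you score it, roughly twentyfold or more near the label. Because that exceeds the increase in binding, the gap appears both to promote detectable capture and to make each captured encounter more likely to proceed. This fits the intasome's need to bend its target sharply, which a gap makes easier, although you wouldn't have tested flexibility directly. The traces alone wouldn't establish the exact joining site or whether one or both viral ends were inserted.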